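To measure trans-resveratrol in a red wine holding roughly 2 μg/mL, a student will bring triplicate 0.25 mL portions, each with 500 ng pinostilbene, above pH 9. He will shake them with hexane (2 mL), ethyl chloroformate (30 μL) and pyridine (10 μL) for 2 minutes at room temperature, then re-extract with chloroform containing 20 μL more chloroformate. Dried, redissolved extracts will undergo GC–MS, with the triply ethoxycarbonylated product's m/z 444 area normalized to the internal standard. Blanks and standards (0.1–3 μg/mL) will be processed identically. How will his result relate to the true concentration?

My first question is whether two minutes is enough to cap all three hydroxyls, since partly reacted products would not count at m/z 444. The portion contains about 2 nmol of resveratrol and roughly several micromoles of other phenolic groups, against about 300 µmol of chloroformate. Water and ethanol consume some reagent, but phenolates react very quickly with pyridine catalysis, and the second addition gives leftovers another chance. I expect nearly complete conversion. Even a constant shortfall would cancel against identically processed standards. A real bias requires different conversion in wine, and bringing both above pH 9 removes the main reason for that.

I also wonder about oxidation at alkaline pH. It could matter if the samples stood around, but prompt derivatization protects the hydroxyls, and the closely related pinostilbene should track much of any small loss, along with extraction and injection variation.

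I therefore expect his result to be close to the true free trans-resveratrol concentration, about 2 μg/mL, within ordinary analytical error of roughly 10%. That level sits inside his calibration range, and I see no reason for a substantial systematic underestimate.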